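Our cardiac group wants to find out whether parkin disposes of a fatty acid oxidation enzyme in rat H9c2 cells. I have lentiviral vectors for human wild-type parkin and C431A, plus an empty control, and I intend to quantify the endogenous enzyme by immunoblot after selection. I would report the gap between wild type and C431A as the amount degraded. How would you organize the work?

The standard approach credits degradation with whatever a catalytic mutant restores, but it overlooks parkin's ability to repress genes. Changing the catalytic cysteine can impair repression too. That is known for C431S in a glioblastoma line, so your alanine mutant needs its own check.

Collect RNA and protein from each group. If wild type doesn't change the enzyme's transcript, or C431A lowers it just as much, carry on with the mutant.

If C431A represses less, don't report the gap as degradation. Try attaching a nuclear export signal to the N terminus of wild-type parkin and expressing it stably. Image the cells, then fractionate at 4 °C, using 850 × g for 5 minutes for nuclei and 20,000 × g for 90 minutes to clear the cytosol. Check that nuclear/(nuclear + cytoplasmic) parkin falls. Adjust wild-type expression to equal the fusion's, since a shortage of parkin could itself relieve repression.

Should matched wild type reduce transcript and enzyme while the fusion reduces neither, investigate the promoter. Should the fusion reduce the enzyme alone, proceed to ubiquitination and half-life assays.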